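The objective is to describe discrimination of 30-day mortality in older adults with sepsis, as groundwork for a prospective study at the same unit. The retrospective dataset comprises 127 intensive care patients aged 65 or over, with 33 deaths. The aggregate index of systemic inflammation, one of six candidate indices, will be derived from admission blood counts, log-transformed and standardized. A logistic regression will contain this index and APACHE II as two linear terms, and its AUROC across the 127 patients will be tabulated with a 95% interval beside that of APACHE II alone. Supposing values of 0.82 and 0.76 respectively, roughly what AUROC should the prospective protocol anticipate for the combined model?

Let's start with a neutrophil in one of these patients. It is released from the marrow or pulled off a vessel wall by stress hormones, while lymphocytes leave the circulation and platelets are consumed. Fluids and steroids shift that mixture over hours. Once drawn into EDTA, our cell waits, but it remains countable over ordinary laboratory delays. We therefore get a fair admission snapshot, and it should transfer to the same unit if we keep the same sampling time.

Next we ask whether scoring the model on its own patients flatters it. It does, but we have 33 deaths for two linear terms, about sixteen each, and AUROC depends only on their relative weighting. That leaves little freedom to memorise noise. We would need optimism of about 0.06 to erase the gain, whereas a rough expectation is 0.01 to 0.02.

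We also have six candidate indices. If we picked this one because it performed best, we might subtract another 0.01 or so. Such indices usually share the same cell counts, so they offer fewer than six independent chances to get lucky.

We should therefore anticipate an AUROC of about 0.80, with the apparent 0.82 only slightly optimistic and APACHE II alone staying near 0.76. Sampling uncertainty is larger than that correction, with a rough 95% interval of 0.73 to 0.91 around the observed value. We can plan around 0.80 and check that the study would remain informative in the mid-0.70s.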